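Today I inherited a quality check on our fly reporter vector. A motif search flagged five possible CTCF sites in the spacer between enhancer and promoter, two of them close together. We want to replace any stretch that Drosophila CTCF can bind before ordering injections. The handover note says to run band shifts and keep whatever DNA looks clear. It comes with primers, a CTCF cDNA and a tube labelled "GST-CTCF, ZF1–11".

The label "ZF1–11" matters, because it means this tube holds only the zinc fingers. They can fail to shift real sites that complete fly CTCF binds, so I could approve exactly the DNA we meant to remove. Other residues may help binding, or the fragment may fold less well. The evidence is limited and gives no miss rate, but running both forms would show whether my probes are affected.

First, and most importantly, I'll clone the entire coding sequence as a GST fusion and express it in E. coli. Bacteria can make enough active protein for this job. I'll check by SDS-PAGE that it is intact, given a calculated mass near 120 kDa. If it degrades, I'll try cooler induction.

Next I'll make labelled probes of 150–250 bp. Starting with 0.2 µg of protein, I'll incubate for 15 minutes at room temperature in PBS, pH 7.4, containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). I'll separate the large complexes on 3.5% native polyacrylamide in TAE at 4°C and 12 V/cm for three hours. My controls will be GST alone, a known site and an unrelated probe.

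The old tube may still help resolve single from double occupancy at the close pair. For that comparison I'll match molarity, using picomoles = nanograms divided by kDa, so 200 ng of full-length fusion is about 1.7 pmol.

I'll clear a stretch only if it stays unshifted across a full-length titration that shifts the known site. A blank with the fingers settles nothing. If only the complete protein shifts a probe and the controls are clean, it counts as bound, and I'll mutate the motif if I doubt specificity. Whether CTCF occupies it in flies is a separate question for chromatin immunoprecipitation.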